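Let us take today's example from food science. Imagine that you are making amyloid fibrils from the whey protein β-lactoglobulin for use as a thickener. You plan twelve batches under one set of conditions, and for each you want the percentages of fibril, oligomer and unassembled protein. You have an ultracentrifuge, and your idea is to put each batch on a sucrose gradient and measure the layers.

Before you call the bottom layer fibril, find out what else lands there. When γ-synuclein I38/E110 aggregates at pH 7.5 in low salt, about a third resists pelleting. That portion contains oligomers, yet it joins the fibrils in 50% sucrose and inflates their apparent yield. Your whey protein could do likewise.

So spin part of each batch in its buffer at 100,000g for 30 minutes, and compare the supernatant with unspun material to get the soluble fraction, s. For one batch, immediately run supernatant and unspun sample on parallel 10–50% gradients at 113,000g for 4 hours, with monomer and fibril standards.

Now look at the supernatant's 50% layer. If it holds protein, check it for fibril fragments by electron microscopy before calling it oligomer. With m as the monomer zone's share of recovered protein, you can estimate unassembled protein as s × m, oligomer as s × (1 − m), and pelletable material as 1 − s.

Unless that layer is empty, pellet all twelve batches first and load only their supernatants.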